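## Long segments rarely respond to flow

Cannulated rat mesenteric collecting lymphatics with three or four valves rarely show flow-induced inhibition of contractions in ordinary Krebs-albumin solution. At gradients up to 4 cmH₂O, expect roughly nine in ten not to respond, so you could wrongly conclude that these lymphatics ignore flow.

Your best bet is two-valve segments. Most respond without supplements, with frequency roughly halving at a 4 cmH₂O gradient, though variably. Most long segments given luminal L-arginine, the nitric oxide (NO) precursor, also show inhibition when flow is imposed or driven by raising inlet pressure alone. These are not like-for-like comparisons: animal batch, preparation or the way flow is driven could explain part of the differences.

Long segments likely fail because their higher resistance leaves too little shear to release much NO. The endothelium can still make NO without added arginine.

## Running the experiment

Use resistance-matched pipettes with tips near 100 µm outer diameter, filled with Krebs solution containing 0.5% albumin. Equilibrate for 45–60 minutes at 3 cmH₂O and 37°C, then superfuse with albumin-free Krebs. Apply inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each. Return to 3/3 for up to ten minutes, and require at least 75% of baseline amplitude.

If flow does nothing, test that vessel's endothelium with 1–10 µM acetylcholine, which normally lowers frequency by about a third.

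If you need long segments, as for conduction mapping, 1 mM L-arginine in the tubing, pipettes and lumen is workable. Report those responses as pharmacologically enhanced. Before committing to arginine, run a few long segments without it, and omit it if they respond.

## Blocking NO synthesis

Bath L-NAME at 100 µM for 20–30 minutes abolishes the flow response in unsupplemented two-valve segments. Arginine competes with L-NAME, and inhibition often persists in supplemented vessels, so persistence does not establish NO independence. Avoid raising L-NAME to 1 mM, which progressively weakens contractions even without flow. For NO-blocked long segments, use separate, unsupplemented vessels with 100 µM L-NAME. These cannot prove that flow acts through NO, because they barely respond anyway.

## How far this holds

This applies to duodenal-region vessels from 130–220 g Sprague–Dawley rats, with the pipettes and gradients above. Rat mesenteric collectors do respond to flow in some other setups, so keep a preparation that already works. Check before relying on this with wider pipettes, larger gradients, other vessel beds or mice, where narrow pipettes may hide flow inhibition.

By default, use unsupplemented two-valve segments, and test NO dependence in the same vessel before and after 100 µM L-NAME.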